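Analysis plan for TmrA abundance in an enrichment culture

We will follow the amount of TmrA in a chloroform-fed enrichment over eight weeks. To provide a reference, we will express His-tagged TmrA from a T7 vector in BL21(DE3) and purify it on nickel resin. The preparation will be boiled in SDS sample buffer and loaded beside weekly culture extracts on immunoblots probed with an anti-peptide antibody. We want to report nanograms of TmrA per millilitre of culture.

Production will proceed in BL21(DE3). That strain is a poor choice when TmrA has to dechlorinate something, in which case trc expression in DH5α with a B12 uptake helper gives considerably more activity. Our reference will be denatured before use and detected through a peptide epitope, so its activity and cofactor content have no bearing on the calibration.

We will grow and induce the cells aerobically by our routine procedure, purify the protein in urea, and determine its concentration with a compatible protein assay. Single-use aliquots will be frozen so that one batch serves the entire study.

Each blot will carry a twofold dilution series of the reference and extracts representing known culture volumes. After subtracting local background, we will fit band intensity against reference mass over the linear range. Extracts above that range will be diluted and rerun.

The mass read from the curve will be divided by the culture volume represented in the lane. We will report the mean and standard deviation of replicate extracts for each week.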